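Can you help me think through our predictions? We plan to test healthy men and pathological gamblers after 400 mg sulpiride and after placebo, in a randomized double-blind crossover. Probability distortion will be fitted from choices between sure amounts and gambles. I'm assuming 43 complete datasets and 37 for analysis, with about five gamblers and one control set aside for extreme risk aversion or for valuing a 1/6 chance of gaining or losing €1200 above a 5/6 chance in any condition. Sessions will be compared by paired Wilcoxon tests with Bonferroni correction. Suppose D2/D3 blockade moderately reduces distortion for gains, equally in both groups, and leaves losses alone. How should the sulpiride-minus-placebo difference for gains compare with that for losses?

Each man serves as his own control, so the quantity that matters is his change in the weighting parameter between sessions. In the usual parameterization, a value of 1 means no distortion, and lower values mean that small probabilities are overweighted and large ones underweighted. Reduced distortion therefore appears as an increase towards 1.

I did consider whether setting aside six men, mostly gamblers, could manufacture that increase. It could if the rule selected on the direction of the drug response, or applied to only one session. Yours applies in any condition and removes both of a participant's sessions, so it favours neither treatment when the drug does nothing. The imbalance between groups would shift the pooled effect if gamblers and controls responded differently, but you are supposing that they respond equally. These choices also yield poorly constrained fits, since extreme risk aversion leaves little variation to model, and valuing a 1/6 gain above a 5/6 gain suggests misunderstanding. Removing them mainly leaves you with a smaller, more interpretable sample, and should not change the predicted pattern.

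With 37 pairs, a moderate effect of half a standard deviation of the paired differences gives roughly 70 to 75% power if Bonferroni correction covers two tests, and less if it covers more. The gains test is thus likely, though not certain, to reach significance. To establish that the domains differ, compare each man's gain change directly with his loss change, because one significant and one nonsignificant result would not show that.

You should expect a positive sulpiride-minus-placebo difference in the weighting parameter for gains, of similar size in gamblers and controls, and a difference centred near zero for losses. Expressed as the amount of distortion, that is a moderate fall for gains and essentially no change for losses.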